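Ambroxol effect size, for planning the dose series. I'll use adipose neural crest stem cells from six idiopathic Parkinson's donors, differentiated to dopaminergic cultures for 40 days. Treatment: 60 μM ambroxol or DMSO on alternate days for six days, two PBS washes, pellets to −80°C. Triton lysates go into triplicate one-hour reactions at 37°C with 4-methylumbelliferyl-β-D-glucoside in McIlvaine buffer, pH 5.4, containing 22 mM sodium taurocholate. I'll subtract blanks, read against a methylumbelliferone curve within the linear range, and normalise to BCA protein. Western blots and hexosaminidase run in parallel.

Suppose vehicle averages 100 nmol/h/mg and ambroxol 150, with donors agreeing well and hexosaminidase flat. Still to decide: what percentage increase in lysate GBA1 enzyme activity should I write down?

Let's start with what else could make methylumbelliferone in our tube. The non-lysosomal enzyme GBA2 cleaves this substrate too, and a reagent blank won't remove its contribution. If it supplied a constant third of the vehicle signal, the true GBA1 increase would be 75%. But Triton and taurocholate do more than dissolve membranes. GBA2 loses most of its activity in detergent, while taurocholate activates GBA1, and at 22 mM and pH 5.4 we strongly favour GBA1. Even a residual 5% would only move our answer to about 53%.

Now we follow the ambroxol. It is a weak base that accumulates in acidic compartments, so two PBS washes won't remove it all, and it inhibits the enzyme it chaperones. However, a cell's contents are typically diluted roughly a thousandfold by the time they reach the reaction. Even ten- to hundredfold accumulation would then leave roughly 0.6–6 μM, and inhibition weakens considerably going from neutral to acidic pH. We might understate the increase slightly, but a large distortion is unlikely. Activity per milligram holding steady on lysate dilution would confirm that.

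The remaining steps give us little to worry about. DMSO is matched, the washes remove medium protein that would inflate the denominator, and BCA tolerates Triton. Both arms share the freeze and thaw, and the citrate-phosphate buffer affects fluorescence equally in samples and matched standards. Flat hexosaminidase also argues against a general difference in extraction or protein normalisation.

So we write down a 50% increase, from (150 − 100)/100, or 1.5-fold vehicle, with the interval taken from the six paired donor ratios. That is GBA1 activity per milligram of lysate protein after six days at 60 μM, and it is a sound anchor for the dose series.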